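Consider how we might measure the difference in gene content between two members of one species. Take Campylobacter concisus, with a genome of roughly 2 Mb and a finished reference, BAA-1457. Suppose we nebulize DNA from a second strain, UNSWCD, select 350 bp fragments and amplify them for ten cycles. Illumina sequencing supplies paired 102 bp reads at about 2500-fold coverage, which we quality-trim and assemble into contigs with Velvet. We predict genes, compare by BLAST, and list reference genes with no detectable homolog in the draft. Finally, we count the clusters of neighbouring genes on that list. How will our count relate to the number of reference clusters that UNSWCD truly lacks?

I am inferring absence from a draft, so my first concern is that a cluster could be in the bacterium but missing from the contigs. For that to happen, several neighbouring genes, usually some kilobases of DNA, would have to leave no detectable match. At 2500-fold coverage, random sampling gaps are effectively impossible. Amplification does under-represent very AT-rich fragments, and this is a fairly AT-rich organism, but ten cycles is mild, and even a hundredfold local depletion would leave about 25-fold coverage.

Could the assembly lose what was sequenced? Velvet breaks contigs at repeats longer than the 350 bp inserts can bridge, and very deep coverage can add fragmentation by making errors recur. Trimming and a sensible coverage cutoff deal with most of that. More to the point, a break seldom erases a gene. A collapsed repeat still supplies a homolog, and a split gene usually still gives a BLAST hit. I might lose an occasional short gene at a contig end or through a missed prediction, but losing several adjacent unique genes is much harder. To distort the count, that would have to happen repeatedly, while strains of a species as diverse as C. concisus should have many real differences in islands, prophages and surface-structure loci.

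There is also a little ambiguity at the edges. A gene in a deleted island may have a paralog elsewhere, which could shorten or split the cluster, but that usually changes its boundaries without hiding the loss.

I therefore expect our count to be close to the number of reference clusters that UNSWCD truly lacks, with little inflation from the draft. Any doubtful cases should be among the smallest clusters, and mapping the existing reads to BAA-1457 would settle them.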